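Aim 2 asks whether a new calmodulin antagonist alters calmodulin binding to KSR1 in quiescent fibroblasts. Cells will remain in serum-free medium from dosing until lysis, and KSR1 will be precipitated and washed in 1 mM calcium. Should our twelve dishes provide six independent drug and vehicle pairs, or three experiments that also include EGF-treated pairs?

Colleague's assessment: Losing the interaction to chelation is no concern with your calcium buffer. A simple drug-versus-vehicle comparison can still deceive when something dissolves the complex in the controls and the drug intervenes. Thus CGS9343B seems to boost calmodulin binding to overexpressed KSR1 after EGF, when it merely prevents release.

That ambiguity requires a releasing stimulus, and your quiescent cells receive none. Their vehicle value is the resting level that you want to compare against. EGF arms would halve your replication to address another question.

Choose the six pairs. Process each pair together, divide calmodulin by precipitated KSR1, and report any difference as an effect on resting association.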